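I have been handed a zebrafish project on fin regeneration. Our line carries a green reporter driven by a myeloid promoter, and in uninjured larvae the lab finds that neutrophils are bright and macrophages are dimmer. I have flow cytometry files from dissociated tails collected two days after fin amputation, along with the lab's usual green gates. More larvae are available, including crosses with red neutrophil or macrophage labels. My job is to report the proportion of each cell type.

Those gates were drawn on uninjured fish, so I first need to know whether they mean the same thing after amputation. Brightness reflects promoter activity, which can change with activation and maturity. In LysM-EGFP mice, bright neutrophils and intermediate monocytes become largely indistinguishable during established splenic Listeria infection. That evidence is narrow and cannot tell me what a fin will do, so this line needs its own check.

1. I will run uninjured and injured tails at identical cytometer settings, matching the larval age, cut and collection time of the main experiment.
2. I will identify each population by its red label, without using green. This matters most, because populations defined by a green threshold will always look separate in green. The red labels are reporters too, so I need to confirm their specificity after injury with independent stains.
3. For each replicate, I will divide the neutrophil median green signal by the macrophage median. I will then bin both histograms identically, scale each to sum to one, and add the smaller value from every bin. For equally common populations, half this overlap is the lowest error any brightness rule can achieve.
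4. I will confirm that the uninjured controls separate. If they do, and the independent labels still identify both types after injury, merged green peaks are probably biological. Comparing each population with its own baseline will show which moved. Brighter macrophages would inflate my neutrophil count, while dimmer neutrophils would reduce it.
5. If the separation holds, I can use a green gate checked in injured tails. If overlap is substantial, I will report the existing files as total reporter-positive myeloid cells and take the proportions from the independently labeled fish.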